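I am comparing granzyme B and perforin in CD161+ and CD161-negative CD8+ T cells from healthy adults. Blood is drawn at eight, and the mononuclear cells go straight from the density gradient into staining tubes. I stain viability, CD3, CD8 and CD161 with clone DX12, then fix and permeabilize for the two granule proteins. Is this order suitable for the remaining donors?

Yes, keep that order. Surface staining undercounts CD161+ cells after strong stimulation such as PMA/ionomycin, which apparently drives the protein inside. In that setting, you would add DX12 after permeabilization. Your cells go directly from isolation to staining, so they have had no such stimulus.

Apply the viability dye and surface-stain CD3, CD8 and CD161. Then fix, permeabilize, and stain granzyme B and perforin. Set gates with identically processed fluorescence-minus-one controls, and compare the two granule proteins between the CD161+ and CD161-negative populations within each donor.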